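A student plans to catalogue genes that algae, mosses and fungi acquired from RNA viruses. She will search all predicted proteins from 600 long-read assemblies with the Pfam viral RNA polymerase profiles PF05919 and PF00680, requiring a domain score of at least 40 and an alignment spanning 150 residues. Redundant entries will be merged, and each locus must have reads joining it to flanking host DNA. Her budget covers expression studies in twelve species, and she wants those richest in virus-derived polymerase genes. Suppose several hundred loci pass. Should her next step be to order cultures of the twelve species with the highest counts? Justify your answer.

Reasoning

The ranking is useful only if the counts represent polymerase genes acquired from viruses. Contaminating RNA viruses are a small concern, since these are DNA assemblies and reads must join each locus to host sequence. Merging deals with redundant entries, and the score and length thresholds should exclude most chance matches. None of these filters, however, establishes what kind of gene a convincing match is.

PF05919 represents mitovirus polymerases, which have real endogenous copies in plant mitochondrial and nuclear genomes. PF00680 represents polymerases of the picorna-like type. Viral RNA polymerases share their palm fold and catalytic motifs with reverse transcriptases, and these genomes can contain many of those, in retrotransposons and in organellar group II introns. Such relatives could produce moderate scores over 150 residues. They would also pass the flanking DNA test perfectly, because they really are in the genome. Even a low rate of cross-matching to a large, diverged family could outnumber true viral acquisitions, and choosing the highest counts would concentrate that error in the twelve selected species.

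Several hundred passing loci therefore do not yet demonstrate several hundred viral genes. How many are misassigned cannot be inferred from the thresholds, but the risk to the ranking is substantial, and checking is cheap compared with culturing.

She should not order yet. She should first compare each locus against all of Pfam and a broad protein database, retaining those that fit viral RNA polymerases better than reverse transcriptases or other cellular families, and resolve ambiguous groups with a tree containing those alternatives. Cultures should then be chosen from the corrected counts.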